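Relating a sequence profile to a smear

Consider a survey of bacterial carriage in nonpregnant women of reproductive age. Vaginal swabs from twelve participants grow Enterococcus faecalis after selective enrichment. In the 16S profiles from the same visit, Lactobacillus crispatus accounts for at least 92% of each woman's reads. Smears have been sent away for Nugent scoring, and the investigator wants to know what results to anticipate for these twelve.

A 16S profile predicts a smear best when its dominant organisms have shapes that the Nugent scale counts. These are large Gram-positive rods, small Gram-variable or Gram-negative rods, and curved rods. Where Enterococcus or Staphylococcus dominates the reads, translating taxa into points tends to overshoot, suggesting 4–6 for smears that most often score 0–3.

In this survey, however, L. crispatus dominates every profile. Selective enrichment can recover enterococci from a very small starting population, so a positive culture does not make these Enterococcus-dominated communities. The ordinary translation applies.

Assign L. crispatus to the large Gram-positive rods. More than 30 per oil-immersion field earn no points, and five to 30 earn one. The remaining taxa are scarce, so small rods should add little and curved rods probably nothing. Cocci are not scored. Adding the three components gives an expected category of 0–3 for all twelve women.

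Record that expectation, and compare it with the smear results when they return, keeping the reader unaware of the profiles until scoring is complete.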